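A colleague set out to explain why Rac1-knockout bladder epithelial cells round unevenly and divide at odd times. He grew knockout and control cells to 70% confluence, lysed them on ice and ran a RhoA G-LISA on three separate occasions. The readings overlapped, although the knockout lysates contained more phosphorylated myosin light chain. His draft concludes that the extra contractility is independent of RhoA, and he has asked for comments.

Measure RhoA in G2-synchronized cells before keeping that conclusion. Rac1 loss can raise RhoA just ahead of mitosis, and mixed cultures dilute the difference. A doubling in a fifth of the cells would lift the reading by only about 20%. I would repeat the work as follows.

1. Seed both lines to reach similar, subconfluent densities at harvest. Hold serum constant, since starvation depletes G2 cells.
2. Set up three conditions per line, ending together. Treat one with vehicle. Hold one at G1/S with 2 mM thymidine for 16–18 hours, an 8–9 hour release and a second block. Hold one in G2 with about 9 µM RO-3306 for 16–20 hours.
3. Pilot these starting conditions, and adopt the shortest exposures that give comparable enrichment by DNA content without cell death.
4. Harvest G2 dishes at the end of the block or immediately on washout. This timing is critical, because knockouts may reach mitosis well before controls, and any wait would compare different phases. Do not substitute nocodazole, which arrests cells in mitosis, where such mutants tend to die.
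5. Lyse quickly on ice, equalize protein, and compare genotypes within each condition in at least three independent experiments.
6. Blot matched lysates for cyclin E to confirm G1/S and cyclin B1 to confirm G2. Check that phospho-histone H3 is low in G2, and use cleaved caspase 3 to detect death. Measure total RhoA and the ratio of phosphorylated to total myosin light chain as well.
7. Test causality by trying to restore rounding with Y-27632 or 5 µM blebbistatin. If G2 activity is high, ask whether GEF-H1 knockdown corrects RhoA, myosin phosphorylation and rounding. Confirm any rescue in unsynchronized dividing cells, because arrest can alter signaling.

Support for a G2-specific rise is still narrow, and bladder cells could differ in another phase. For now, the draft can say only that no difference was detected in asynchronous cultures.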